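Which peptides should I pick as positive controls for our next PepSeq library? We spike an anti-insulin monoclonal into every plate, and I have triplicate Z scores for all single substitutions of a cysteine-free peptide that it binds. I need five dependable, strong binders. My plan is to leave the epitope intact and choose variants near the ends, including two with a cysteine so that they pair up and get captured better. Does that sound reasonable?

That shortcut could put some of your weaker binders in the control set. In PepSeq, a lone cysteine tends to cost signal even far from the epitope, so do not count on avidity from pairing. Your other three picks are not automatically safe either, because flanking changes can raise or lower Z considerably, and no other amino acid has a dependable direction.

Let your scan make the choice. Divide each flanking variant's mean Z by the wild-type mean, then group the ratios by the residue introduced. The cysteine median tells you what fraction of the signal those variants typically retain. Look at it, since this expectation rests on few antibodies.

Next, take wild type and four cysteine-free variants whose replicates all lie within or above the wild-type range. Order exactly the peptides you measured. Shifting the epitope by one residue and changing the padding can alter Z severalfold, so any redesigned control needs retesting.

Describe your picks as strongly enriched. Claiming that they bind more tightly would take an independent affinity measurement.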